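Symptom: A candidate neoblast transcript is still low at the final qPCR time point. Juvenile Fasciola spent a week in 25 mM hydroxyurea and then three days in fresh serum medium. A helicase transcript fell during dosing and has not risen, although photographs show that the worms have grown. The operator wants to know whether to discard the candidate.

This pattern can arise because body growth restarts while proliferating cells remain scarce. A true neoblast transcript is then expected to stay low, so keep the candidate for now. Measure nanos, argonaute and a final 24-hour EdU pulse, dividing each readout and the helicase by age-matched untreated values. Advance the gene if all remain low together. Require rebound only under a regimen where you have shown that labelling returns. Evidence is limited to this dose and timing, and the transcript response is inferred, so let your own pulse decide.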